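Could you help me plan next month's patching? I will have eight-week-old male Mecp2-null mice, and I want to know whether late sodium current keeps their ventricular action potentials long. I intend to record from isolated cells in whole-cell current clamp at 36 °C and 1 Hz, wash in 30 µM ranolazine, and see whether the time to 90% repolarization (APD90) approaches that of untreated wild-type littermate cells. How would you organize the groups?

Change the blocker first, to 10 µM eleclazine. In exactly your preparation, 30 µM ranolazine increases APD90, whereas the more selective eleclazine decreases it. Ranolazine really does inhibit late current, and its well-known potassium target, IKr, is negligible in these cells, but neither fact prevents the prolongation. A failed rescue would therefore give you no grounds to dismiss late current.

Next, set up four groups, so that each genotype has an eleclazine group and a vehicle group. Leaving the wild-type cells untreated would hide the fact that they also shorten, sometimes by a similar proportion. Bringing mutant APD90 down to the untreated normal value does not show that the mutants had too much late current.

Take a stable baseline in every cell, express the response as a percentage change from it, and compare drug with vehicle at the same time after break-in.

Finally, reserve cells for a selective blocker from an unrelated chemical family, because eleclazine could be working through some other target. If that compound shortens APD90 too, report that late current contributes.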